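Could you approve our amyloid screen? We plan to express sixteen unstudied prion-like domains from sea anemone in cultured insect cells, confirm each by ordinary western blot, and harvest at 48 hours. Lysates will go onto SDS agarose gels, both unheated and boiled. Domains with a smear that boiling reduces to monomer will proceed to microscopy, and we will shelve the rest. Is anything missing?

Most people would ask whether foreign domains will be expressed at all, but your westerns cover that. My concern is that one pass-or-fail test removes candidates before any other method sees them. Real cases lacking the expected trait then vanish without trace. Drug-site mappers face this when they insist that a drug must block labelling by its analogue: true sites can fail, possibly because the analogue binds more tightly.

Your equivalent is dissolution by heat, and you might shelve your most robust amyloids. An unfamiliar yeast prion domain can stay partly polymeric when boiled, or show no smear until boiled. The evidence is narrow, so whether anemone domains do this needs checking.

Keep both treatments, about seven minutes each in 1% SDS, and include a heat-sensitive amyloid to verify the boiling. Send every domain with a smear in either lane to microscopy, where true amyloid should stain with thioflavin T and resist hexanediol.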